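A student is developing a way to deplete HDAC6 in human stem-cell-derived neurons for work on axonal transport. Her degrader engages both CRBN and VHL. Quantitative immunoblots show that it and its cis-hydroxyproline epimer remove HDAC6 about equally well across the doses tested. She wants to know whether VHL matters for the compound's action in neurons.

1. How can such matching results arise? VHL may add little, or the epimer may reach higher intracellular levels, so that extra CRBN-driven degradation replaces a large VHL contribution.

2. Which experiment distinguishes these explanations? She should give the unmodified degrader to wild-type and matched VHL-knockout neurons. Reduced potency or speed in the knockout reveals VHL's contribution.

3. How can she check exposure, given the slim evidence for this effect? She should measure each compound's CRBN tracer displacement and divide the live-cell IC50 by the lysed-cell IC50. With equal lysed values, a lower ratio suggests more compound available inside.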